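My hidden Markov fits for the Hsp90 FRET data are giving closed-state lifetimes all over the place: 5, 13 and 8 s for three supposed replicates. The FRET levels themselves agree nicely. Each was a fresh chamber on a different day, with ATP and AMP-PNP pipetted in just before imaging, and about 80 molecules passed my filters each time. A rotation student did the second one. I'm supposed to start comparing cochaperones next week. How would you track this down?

I'd suspect the nucleotide mixture and its timing first. AMP-PNP holds Hsp90 closed much longer than ATP does, so small differences in their ratio can shift the lifetime while leaving the FRET levels alone. Closing is also slow, so a sample imaged immediately may still be equilibrating. I'd work through it in this order:

1. Check that the spread is real. Reanalyze all three sets with identical filters and shared FRET levels, then bootstrap by molecule. Eighty molecules can yield few complete dwells, and if the intervals overlap broadly, you mainly need more transitions.

2. Compare everyone's actual pipetting, including stocks, volumes, magnesium and the delay before imaging. Don't single out the student, since your own runs gave 5 and 8 s. Also compare early and late movies from each chamber. A lengthening lifetime suggests incomplete equilibration.

3. Plot closed-state survival curves, treating dwells ended by bleaching as censored. A similar fast phase with a varying slow tail points to the AMP-PNP fraction, and means a single closed-state rate is misleading. If lifetimes instead track each day's bleaching time or noise, check laser power, oxygen scavenger and false transitions in the fits.

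4. Run three chambers on one day from a single nucleotide premix, with the student doing one. Pipette at least 2 µL of each stock, use the same protein aliquot, and fix the incubation at, say, 15 minutes, longer if the lifetime is still drifting. Agreement points to mixing or day-to-day conditions, while disagreement points to surfaces or handling.

5. Repeat on another day with a frozen aliquot of that premix, logging the stage temperature. If the variation returns, look at temperature and protein aliquots.

For next week, use single-use premix aliquots and pair every cochaperone with a same-day Hsp90-only control, reporting the ratio. If the blend stays erratic, run ATP and AMP-PNP as separate conditions, which also makes cochaperone effects easier to interpret.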